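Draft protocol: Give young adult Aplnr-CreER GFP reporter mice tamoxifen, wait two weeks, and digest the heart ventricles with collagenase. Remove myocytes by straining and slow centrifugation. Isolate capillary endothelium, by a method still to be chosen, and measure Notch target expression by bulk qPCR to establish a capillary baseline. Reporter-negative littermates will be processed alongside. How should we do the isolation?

Cardiac autofluorescence is the familiar concern, but your reporter-negative littermates will show where to draw the GFP boundary.

It is tempting to let that boundary define a capillary. However, expression often tapers along a continuous structure, so a genetic label can spill into adjoining segments, whose transcripts then join the pooled measurement. Arterial cells are rich in Notch targets, and any you collect could raise your baseline.

In lung, this driver labels mostly general capillary cells, but around 4% of labeled cells in sections are arterial or venous, and labeled venules share Gpihbp1. A lung CD31⁺ GFP⁺ sort is thus enriched, with unmeasured purity. For heart this is a suspicion to test:

1. Look for GFP in arteries and veins in sections, remembering that the smallest may escape notice.
2. Gate live CD45⁻ Ter119⁻ CD31⁺ GFP⁺ singlets as the parent.
3. Pilot additional stains against fluorescence-minus-one controls. The lung candidates, CD157 exclusion and Kit selection, may not transfer.
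4. Compare parent, kept and rejected cells for vessel markers not used in sorting, such as arterial Gja5.
5. Unless these are depleted, report the baseline as that of capillary-enriched Aplnr-lineage endothelium.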